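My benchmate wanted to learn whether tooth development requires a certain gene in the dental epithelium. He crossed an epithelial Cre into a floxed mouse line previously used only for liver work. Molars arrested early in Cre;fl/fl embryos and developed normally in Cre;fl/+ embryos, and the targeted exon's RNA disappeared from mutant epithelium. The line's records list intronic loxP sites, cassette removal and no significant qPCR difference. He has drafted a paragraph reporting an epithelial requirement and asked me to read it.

Using Cre;fl/+ littermates is customary and controls for the driver, but it leaves only the mutants homozygous for an engineered gene in every tissue. Despite everything in those records, that gene could make almost no protein before Cre touches it. The arrest might therefore originate in mesenchyme. Losing the RNA proves recombination without proving causation, and experience in liver does not validate teeth.

I would ask him first to examine Cre-negative fl/fl molars, staged alongside fl/+ and both existing groups. Adjacent sections taken before arrest should be stained for message and protein, with paralog binding ruled out. Message without protein would indicate that the insertions damage the allele. He should also test a Cre-free heterozygote intercross against the expected 25% homozygotes, genotype embryos if few are weaned, and look for recognized null traits beyond the jaw.

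Intact protein and teeth would justify his paragraph, once a reporter maps recombination. Milder defects would restrict his claim to the worsening caused by Cre on a hypomorphic background. Identical arrest would make this a useful constitutive hypomorph, with localization requiring epithelial rescue or a redesigned allele.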